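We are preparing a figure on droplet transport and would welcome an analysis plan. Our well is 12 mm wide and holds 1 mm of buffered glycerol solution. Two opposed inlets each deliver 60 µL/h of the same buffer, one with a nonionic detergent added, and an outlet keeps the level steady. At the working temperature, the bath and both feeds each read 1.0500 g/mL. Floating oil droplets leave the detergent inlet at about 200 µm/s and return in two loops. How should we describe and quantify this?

Report it as Marangoni flow and quantify it from the surface velocities. That reading becomes unsafe when concentrated feeds, such as molar acid and base, enter a layer this deep, because they can generate similar loops without surfactant, possibly by sinking and spreading. Your bath and feeds have the same density, however, and there is no neutralisation to heat them. Even a mismatch in the last digit would drive only a couple of µm/s. Pumping, estimated as feed rate divided by depth and width, is similarly small.

Run particle image velocimetry on a steady stretch of video and average over about two minutes. Take the outward speed u along the line between the inlets, then calculate Δγ ≈ 4μLu/h, where L is the width and h the depth. Use the viscosity μ of your glycerol solution, since the value for water would understate the answer.

Present the velocity map with Δγ as an approximate effective driving difference. Expect it to be much smaller than the gap between tensiometer readings on the separate feeds, which is only an upper bound.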